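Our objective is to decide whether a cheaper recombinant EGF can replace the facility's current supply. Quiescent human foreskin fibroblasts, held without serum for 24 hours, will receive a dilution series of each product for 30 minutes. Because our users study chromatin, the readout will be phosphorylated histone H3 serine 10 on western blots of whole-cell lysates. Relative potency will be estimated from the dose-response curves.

**Readout.** Curves will be fitted to H3K9me2S10ph, with conventional H3S10ph and total H3 on companion blots. Serum-deprived fibroblasts show their EGF-driven increase on histones that also bear dimethyl-lysine 9. Since this modification hides phospho-serine 10 from many ordinary antibodies, both products could otherwise yield flat curves regardless of potency.

**Qualification.** Antibodies will be screened on nitrocellulose carrying 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides. Any off-target binding disqualifies the dual-mark reagent. Membranes will be blocked in BSA, and linearity will be established per antibody.

**Pilot.** This behavior has not been seen uniformly across laboratories and may not extend to foreskin cells. The operator must first compare both marks after 750 pM reference EGF or vehicle, confirming equal cell cycle distributions. The outcome will confirm or change the primary readout and determine replication.

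**Calculation.** Response equals the band-to-actin ratio divided by the average vehicle ratio, with each mark analyzed on its own. If the curves are parallel and share plateaus, relative potency is the reference EC50 divided by the candidate EC50.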